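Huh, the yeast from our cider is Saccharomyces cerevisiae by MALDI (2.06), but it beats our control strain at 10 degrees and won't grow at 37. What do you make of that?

My bet is that you have Saccharomyces uvarum, or a hybrid involving it. Strong growth at 10 degrees with none at 37 is typical of that species, and it is common in cool cider fermentations. Many MALDI libraries cover the other Saccharomyces species poorly, so they return S. cerevisiae as the nearest match, even with a respectable score.

The next candidates are other cold-tolerant hybrids, such as S. cerevisiae crossed with S. kudriavzevii, or the lager yeast S. pastorianus. A heat-sensitive S. cerevisiae is possible, but explains the cold advantage less well.

Restreak a single colony twice, since cider often carries several yeasts, then sequence the ITS region with primers ITS1 and ITS4. Expect about 850 bp, and compare it with type strain sequences, because these species differ at only a few positions. Double peaks at those positions suggest a hybrid. A clean trace doesn't exclude one, as hybrids can lose one parent's ribosomal repeats, so add a species-specific multiplex PCR for Saccharomyces. If the results conflict, short-read genome sequencing mapped against all the candidate parents will settle it.

While you wait, spot dilutions on YPD at 10, 25, 34 and 37 degrees beside your control, reading the warm plates at two to three days and the cold one at seven to ten. Test melibiose fermentation with a Durham tube too. S. uvarum and lager yeast are usually positive, whereas most S. cerevisiae strains and their S. kudriavzevii hybrids are negative.

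Freeze a stock in 15 to 20% glycerol now, labelled Saccharomyces sp., because it could be a very good cider yeast. S. uvarum tends to give more glycerol, less acetic acid and more rose-like aroma, so a small trial in juice at 12 to 15 degrees would be worthwhile.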